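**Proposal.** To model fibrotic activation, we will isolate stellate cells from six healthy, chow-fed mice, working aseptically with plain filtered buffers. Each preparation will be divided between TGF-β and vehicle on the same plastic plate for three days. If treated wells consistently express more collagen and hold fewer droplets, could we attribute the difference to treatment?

**Review.** Plastic itself activates stellate cells, but the paired vehicle wells account for that.

One might also ask whether the organ brings in microbes, which filtering solutions would never stop. That requires tissue already carrying them. Mice on a choline-deficient, amino acid-defined, high-fat diet probably acquire liver bacteria from the gut, and their preparations need antibiotics in every buffer from digestion onward. They also yield fragile, green-autofluorescent, apparently stellate cells that stay rich in droplets despite fibrosis.

Your donors, though, are healthy and eat chow, and activation begins only in the dish. Normal aseptic technique keeps such preparations clean. Use the buffers as written, and read a consistent paired difference as an effect of TGF-β on these cultures.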